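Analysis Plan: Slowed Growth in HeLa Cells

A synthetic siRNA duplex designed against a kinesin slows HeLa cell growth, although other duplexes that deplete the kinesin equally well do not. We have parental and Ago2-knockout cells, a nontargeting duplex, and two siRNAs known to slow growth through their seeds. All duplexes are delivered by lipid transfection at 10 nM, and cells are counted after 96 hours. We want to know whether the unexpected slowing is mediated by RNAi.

An Ago2 knockout can mislead when the test RNA is expressed from a vector and the positive control is transfected. The control may lose its effect while expressed seed-acting RNAs retain theirs, possibly through other Argonautes. Such experiments need expressed shRNA controls. Here the candidate and controls are all synthetic duplexes, given by the same route, at the same dose, for the same time. Delivery already matches, so we will use the standard knockout comparison.

1. We will confirm Ago2 loss by immunoblot and check that both genotypes transfect comparably.

2. We will run every duplex in both genotypes on at least three separate days, treating each day as one replicate.

3. Within each genotype and day, we will divide each cell count by the nontargeting count. We will estimate rescue as the log ratio in knockout cells minus the log ratio in parental cells, with a 95% confidence interval.

4. We will inspect the positive controls first. Both must slow parental growth and lose that effect in the knockout. Reports on Ago2 dependence vary among laboratories, so the analyst must verify this in our cells. If the controls remain active, persistence of the candidate's effect will leave RNAi unresolved.

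5. If the controls and candidate are all rescued, we will conclude that the slowing requires Ago2, consistent with RNAi. If the controls are rescued while the candidate keeps its full effect, we will report evidence against RNAi. Partial rescue will be reported as partial dependence.

6. If the candidate is rescued, we will test a version altered at guide positions 2–7, and another that keeps this seed but changes the remainder. Activity that follows the seed will support a seed-based off-target effect.

No hairpin vectors are planned, because the transfected controls already represent the RNA under investigation.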